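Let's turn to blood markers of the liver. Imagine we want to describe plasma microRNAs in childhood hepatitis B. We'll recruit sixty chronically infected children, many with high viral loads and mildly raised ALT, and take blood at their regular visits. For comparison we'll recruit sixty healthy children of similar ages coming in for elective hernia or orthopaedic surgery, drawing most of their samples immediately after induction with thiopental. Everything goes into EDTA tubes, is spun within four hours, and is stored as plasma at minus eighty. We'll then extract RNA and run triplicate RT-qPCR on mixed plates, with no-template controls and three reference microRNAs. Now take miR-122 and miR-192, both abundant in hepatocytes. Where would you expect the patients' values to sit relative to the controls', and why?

Besides infection, I see that the controls differ in being anaesthetised and probably fasted. Those effects would not cancel, since only one group has them. Could thiopental shift the baseline enough to matter? Blood drawn immediately after induction allows only minutes for a change and precedes surgical injury. To mimic the disease signal, the drug would have to clear most circulating liver microRNA in that time, which is implausible. Any liver stress would instead raise control values and narrow the gap. Fasting and dilution by intravenous fluid should have small effects, roughly twofold at most.

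I also ask whether the references really cancel, since they can reflect platelets and haemolysis, which may differ between cannula and needle draws. With matched processing, I would expect roughly a cycle of error at most, visible in raw Cq values, against a disease difference of several cycles.

So I expect both microRNAs to be clearly higher in patients, miR-122 by roughly tenfold to a hundredfold or more and miR-192 by less. Infected hepatocytes release them through injury and through export in vesicles and surface-antigen particles, so levels can be high even when ALT is only mildly raised.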